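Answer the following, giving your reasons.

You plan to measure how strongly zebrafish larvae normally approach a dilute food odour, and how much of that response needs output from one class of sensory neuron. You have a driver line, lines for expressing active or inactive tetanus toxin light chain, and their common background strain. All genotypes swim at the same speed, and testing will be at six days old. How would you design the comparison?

A good answer runs as follows. Poor swimming might imitate poor attraction, but speeds are equal.

The harder choice is what counts as normal, because the ready-made control is also engineered. A control that already has part of the defect makes both normal performance and its loss look smaller. In one conditional mouse knockout of Atf4, the supposedly harmless inserted DNA disrupts splicing, so controls already lack the protein and deleting the gene appears to do nothing.

Here, inactive toxin might depress approach, making the odour seem a feeble attractant. In fly larvae it can give attraction between non-expressing and silenced levels, for unproven reasons. In fish this is only a suspicion, which the design should test.

Run background-matched fish expressing neither toxin alongside both toxin groups, and take normal attraction from the non-expressing fish. Estimate all three differences with confidence intervals. Inactive minus active gives the additional loss from synaptic block, assuming comparable expression. Treat the inactive score as potentially low unless its gap from normal is small and tightly bounded.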